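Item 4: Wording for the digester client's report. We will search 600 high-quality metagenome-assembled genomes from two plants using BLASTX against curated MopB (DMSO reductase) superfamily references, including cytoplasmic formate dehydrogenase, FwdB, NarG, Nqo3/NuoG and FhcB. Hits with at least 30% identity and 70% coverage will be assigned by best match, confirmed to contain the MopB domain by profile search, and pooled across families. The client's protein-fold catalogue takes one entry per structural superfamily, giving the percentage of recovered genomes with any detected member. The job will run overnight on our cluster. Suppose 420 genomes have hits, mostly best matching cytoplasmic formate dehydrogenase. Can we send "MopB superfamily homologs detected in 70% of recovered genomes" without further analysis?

My first worry is how different these references are in function. Formate dehydrogenase and NarG are molybdenum or tungsten enzymes, while NuoG is a complex I subunit without that cofactor, and FhcB also lacks it. Pooling them would be misleading as a measure of respiration or molybdenum use. But the catalogue counts structural superfamilies, and they all belong to this one, so a genome with only NuoG is a legitimate positive.

Best-match assignment near 30% identity can confuse neighbouring families, so I wouldn't lean on the predominance of formate dehydrogenase. The sentence doesn't mention it, though, and moving a hit between families leaves the pooled count unchanged. Could all the references attract the same false hits? Several carry iron-sulfur regions that resemble those in unrelated proteins, but the coverage requirement and the MopB profile confirmation guard against a match resting on those alone.

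Then I compare the 420 positive genomes with the other 180. Some negatives may differ only in having an assembly gap or a homolog too divergent for the cutoff. High genome quality limits the first, and "detected" allows for both. All 600 also passed through assembly and binning, which favour some organisms over others, and no check within the set would reveal who was left out. That would matter for a claim about the whole community, but "recovered genomes" names the actual denominator. Likewise, the plants may differ or contain the same species, yet the client asked for a percentage of genomes, and 420 out of 600 is 70%.

I'm confident the sentence says what the search measures and what the catalogue needs. I would send "MopB superfamily homologs detected in 70% of recovered genomes" as written, without further analysis.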